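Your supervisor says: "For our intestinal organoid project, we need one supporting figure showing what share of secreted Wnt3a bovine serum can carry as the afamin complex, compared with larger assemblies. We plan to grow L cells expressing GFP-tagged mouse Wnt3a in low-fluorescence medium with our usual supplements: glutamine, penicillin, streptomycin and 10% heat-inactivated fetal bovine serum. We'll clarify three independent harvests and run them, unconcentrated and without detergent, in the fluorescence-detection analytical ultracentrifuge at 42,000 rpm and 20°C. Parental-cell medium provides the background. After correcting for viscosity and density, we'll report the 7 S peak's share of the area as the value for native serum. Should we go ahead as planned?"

We want the share of Wnt3a that native serum carries on afamin, so let's follow the sample and see whether that is what we measure. Skipping concentration and detergent avoids two obvious ways of creating or dissolving assemblies. Serum fluoresces, notably through albumin-bound bilirubin, but parental medium lets us subtract that. Viscosity and density are corrected, and glutamine and the antibiotics have no obvious route to altering Wnt binding. GFP adds mass, but roughly 7 S is plausible for tagged Wnt3a plus one afamin. The tag could affect partitioning somewhat, which we acknowledge by calling the protein GFP-Wnt3a.

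That leaves the serum, which here is the very material being tested. Heat inactivation, typically 56°C for 30 minutes, is meant to disable complement, but it also partly unfolds and aggregates other proteins and can alter lipoproteins. Wnt3a needs somewhere to bury its lipid, and afamin competes for it with lipoproteins and Wnt self-association. If heating reduces functional afamin, the 7 S share could fall. If it changes the competing carriers or creates sticky aggregates, the share could move either way, especially if clarification removes some Wnt.

We don't know how much bovine afamin's binding activity suffers under that treatment, and it may survive well. Heat-inactivated serum does support production of active Wnt3a, but that tells us only that some carrier remains. Our controls cannot settle the proportion: three harvests would repeat the same bias, and parental medium has no tagged Wnt to redistribute. Nor can we rescue the comparison after harvest, since Wnt meets its carriers as it is secreted.

So we should change the serum before starting. We would grow the expressing and parental cells in 10% serum that has not been heat-inactivated, which L cells should tolerate, and report the 7 S share for GFP-Wnt3a under those conditions. As written, the plan risks assigning to native serum a number that depends on having heated it.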